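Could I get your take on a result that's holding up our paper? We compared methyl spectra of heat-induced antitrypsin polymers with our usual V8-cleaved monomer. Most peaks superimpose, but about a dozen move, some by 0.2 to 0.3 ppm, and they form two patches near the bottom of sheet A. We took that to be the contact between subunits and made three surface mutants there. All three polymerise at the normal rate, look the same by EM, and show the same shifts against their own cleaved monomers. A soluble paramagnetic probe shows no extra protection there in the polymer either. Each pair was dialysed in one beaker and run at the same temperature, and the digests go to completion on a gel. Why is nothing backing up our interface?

Your shifts probably come from the cleaved reference. V8 cuts after Glu354 (P5), leaving the inserted strand four residues short, with a new charged terminus near the bottom of sheet A. In an intact polymer the chain continues, so nearby methyls would differ without any contact. Every mutant comparison shares that difference.

- Check the reference's intact mass, since a gel can miss extra cuts, and map both patches against the inserted strand's end.
- Make a reference with a full-length strand by cutting at P1-P1′ with chymotrypsin (1 mol per 1.5 mol antitrypsin, 37 °C overnight). Expect to lose much of it as covalent complex. Add inhibitor, isolate the free cleaved protein by anion exchange and verify it by mass. Differences that vanish against this reference reflect strand length.
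- Try V8 on the polymer. If it cuts, the differences should shrink.

If the peaks ignore the cut position, consider local strain from the linkage. I'd drop the interface claim, but your evidence for cleaved-like subunits stands.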